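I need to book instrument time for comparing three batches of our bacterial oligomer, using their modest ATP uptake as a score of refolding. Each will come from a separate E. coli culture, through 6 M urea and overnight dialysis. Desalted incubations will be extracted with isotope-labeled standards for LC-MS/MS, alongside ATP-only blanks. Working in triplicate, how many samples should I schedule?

Most people would worry about ion suppression differing between batches, but the labeled standards handle that.

What bothers me is scoring a process by the total recovered afterward. Anything that reaches the same fraction by another route raises the score. In work on non-infectious virus-like particles, a mutant shell protein can pellet well without assembling properly, probably by riding on membrane fragments. My other route would be nucleotide that never left the protein. The least thoroughly stripped batch could win as the best refolded, and replication would only make the wrong ranking look secure.

Urea and dialysis don't guarantee empty protein: ATP and ADP, apparently the host's, can remain. The evidence amounts to traces in one protein, but my signal is small, and ATP-only blanks won't reveal them.

So I'll book 27 samples: nine with protein and ATP, nine with protein but no ATP, three ATP-only, three buffer-only, and one direct extract of each fresh batch. Calibrants and solvent injections are extra. I'll subtract each batch's own baseline per recovered monomer before ranking them.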